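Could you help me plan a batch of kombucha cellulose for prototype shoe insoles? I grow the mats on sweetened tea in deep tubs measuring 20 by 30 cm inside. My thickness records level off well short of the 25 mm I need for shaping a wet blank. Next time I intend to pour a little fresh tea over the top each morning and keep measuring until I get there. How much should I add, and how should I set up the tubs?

Anchor the first mat, because even small feeds can submerge a floating one, leaving successive unbonded sheets. Fix woven stainless steel mesh rigidly and level at the starting liquid surface. Choose openings near 1 mm so cellulose grows into them. Around 0.2 mm it cannot attach, while 2 mm wastes more at peeling.

Once the mat forms within the mesh, add 60 mL daily from above, a depth of 1 mm. These values come from one pure strain in laboratory medium, so try neighbouring values with tea, checking grip, layer bonding and peeling loss.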